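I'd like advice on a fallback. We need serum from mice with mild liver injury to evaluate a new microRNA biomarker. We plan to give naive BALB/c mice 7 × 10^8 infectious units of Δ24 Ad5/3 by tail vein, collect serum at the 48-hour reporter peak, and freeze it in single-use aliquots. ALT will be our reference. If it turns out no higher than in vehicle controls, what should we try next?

Your collection is timed by one process, while the thing you want may be produced by another. A short-lived response to a material's arrival can be over by the time that material is most active, leaving a sample that looks as though nothing happened.

The reporter follows viral gene expression, which is linked to late liver injury. There can also be a much earlier enzyme rise, probably caused by capsids killing Kupffer cells, the resident macrophages. In BALB/c mice this vector can show only the early rise. A flat ALT at 48 hours could therefore lead you to abandon a usable model, or to label previously injured animals as uninjured when scoring your biomarker.

Keep the dose and change the schedule. Pilot 6, 12, 24, 48 and 72 hours against vehicle, spreading bleeds across cohorts, and measure AST and LDH alongside ALT. That check matters because the early-only pattern has thin support, and other labs see late injury, sometimes severe, with different vectors and strains. In the main collection, take serum at both about 12 hours and 48–72 hours, and compare the biomarker with enzymes from the same bleed. Don't classify any mouse as uninjured from one time alone.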